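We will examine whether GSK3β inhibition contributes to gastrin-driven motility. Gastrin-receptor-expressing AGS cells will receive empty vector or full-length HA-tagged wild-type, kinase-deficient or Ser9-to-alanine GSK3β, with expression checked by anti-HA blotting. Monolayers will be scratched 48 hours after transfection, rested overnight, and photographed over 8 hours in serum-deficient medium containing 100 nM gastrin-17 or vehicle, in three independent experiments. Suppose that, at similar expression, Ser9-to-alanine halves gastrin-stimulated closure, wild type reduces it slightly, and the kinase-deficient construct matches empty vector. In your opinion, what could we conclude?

If this experiment misled you despite a good HA blot, the unseen step would be catalysis, since the blot shows protein rather than activity. Could the tagged kinases be inactive? That is unlikely here. GSK3β generally tolerates an HA tag and autophosphorylates its activating tyrosine as it folds. Inactive proteins should also behave like your kinase-deficient construct, whereas Ser9-to-alanine halves closure at similar expression. The weak wild-type effect fits a kinase that gastrin signalling can still switch off.

The blot would also miss cells made generally slow or sick by sustained kinase activity. To explain your result, that would have to impair vehicle-treated monolayers to a similar degree, which your photographs will reveal. Differences in proliferation are unlikely to halve closure over 8 hours in serum-deficient medium.

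Provided the vehicle wells are healthy and basal closure is largely preserved, I would conclude that inhibition of GSK3β, most likely through Ser9 phosphorylation, contributes to gastrin-driven motility and is needed for the full response. You would not have shown that inhibition alone is sufficient. The remaining closure could reflect untransfected cells or other pathways, so the halving does not measure this pathway's share.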